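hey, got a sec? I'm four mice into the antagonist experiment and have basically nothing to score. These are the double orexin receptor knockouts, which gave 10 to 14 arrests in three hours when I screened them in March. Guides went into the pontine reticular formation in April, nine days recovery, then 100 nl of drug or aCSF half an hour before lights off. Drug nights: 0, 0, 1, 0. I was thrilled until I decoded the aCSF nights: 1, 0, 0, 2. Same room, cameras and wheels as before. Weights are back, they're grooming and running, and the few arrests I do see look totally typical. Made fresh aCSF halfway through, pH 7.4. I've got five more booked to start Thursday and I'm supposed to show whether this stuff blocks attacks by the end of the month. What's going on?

My bet is the procedure. Pontine cannulation plus infusion just before recording can nearly abolish arrests, even in mice that run normally. Whether that's handling stress, the implant or tissue damage is unclear. Wheels losing their novelty is less likely. With aCSF this low, you can't judge the drug: detecting a halving would take over 60 mice.

Tonight, record those four untouched, plus the next five if possible. If attacks return, do several days of mock infusions, then infuse remotely through tubing connected hours earlier, or dose earlier if the drug lasts. If mock nights are fine but aCSF isn't, check osmolarity and slow to about 10 nl/min.

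If untouched nights are empty too, try longer recovery and chocolate at lights off. If that fails, check histology before implanting more.

These fixes are unproven, so make Thursday an aCSF night, and start the crossover only in mice giving around six arrests, keeping any chocolate identical across conditions.

For your deadline, if the drug enters the brain, dose unoperated mice intraperitoneally. That leaves vehicle counts near baseline, though it won't show where the drug acts.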